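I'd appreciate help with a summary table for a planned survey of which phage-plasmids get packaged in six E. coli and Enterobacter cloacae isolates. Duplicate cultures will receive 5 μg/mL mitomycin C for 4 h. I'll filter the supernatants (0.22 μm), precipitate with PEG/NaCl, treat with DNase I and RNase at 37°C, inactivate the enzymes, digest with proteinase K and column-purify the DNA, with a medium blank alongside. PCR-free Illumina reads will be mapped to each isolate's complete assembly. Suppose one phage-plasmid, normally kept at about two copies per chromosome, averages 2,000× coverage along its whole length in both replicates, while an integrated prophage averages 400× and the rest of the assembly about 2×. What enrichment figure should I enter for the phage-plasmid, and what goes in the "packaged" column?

The useful number here is the 2× across the rest of the assembly, because it shows how much bacterial DNA came through the DNase treatment. At two copies per chromosome, unpackaged phage-plasmid DNA surviving equally well would contribute about 4×, or 0.2% of what you see. Induction can raise the copy number before lysis, but carry-over alone would require roughly 1,000 copies per chromosome across the whole lysed population, with none being encapsidated. Even 100 copies would explain only a tenth of the signal. Full-length coverage at this depth in both nuclease-treated preparations is therefore not plausibly leftover free DNA.

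Enter **1,000-fold over chromosomal background** (2,000/2) and **yes** under "packaged". If your table corrects for normal copy number, the figure is **500-fold** (2,000/4), so state the definition in the heading. Keep the integrated prophage out of the background average. It earns its own row, at about 200-fold, and also counts as packaged.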